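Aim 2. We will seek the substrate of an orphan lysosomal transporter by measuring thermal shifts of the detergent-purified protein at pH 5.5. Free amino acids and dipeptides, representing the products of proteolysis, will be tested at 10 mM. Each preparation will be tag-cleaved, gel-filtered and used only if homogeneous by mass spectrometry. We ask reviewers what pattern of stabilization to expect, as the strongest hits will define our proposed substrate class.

Review: One might worry that a contaminant will supply the melting signal, but the purity requirement covers that. My concern is that the best performers on a single protein are assumed to be recognized by it. Broadly acting stabilizers can head such a ranking, particularly when the true substrate isn't on offer.

I would not be surprised by small, repeatable shifts from the smallest amino acids. They would suit the proteolysis hypothesis so well that the project could commit to the wrong substrate class.

Glycine and alanine at only 10 mM can stabilize detergent-purified mitochondrial carriers nonspecifically by about 0.5–1°C. The evidence covers few proteins and the mechanism is unknown, so I can only suspect it here. Still, neither reproducibility, a chemically coherent pair nor negative dipeptides would establish recognition.

Please budget for several members of the same family with known, unrelated substrates. Test each hit on them and the target at 10 and 50 mM, matching buffer, detergent and lipid, and compare shifts from their individual baselines. Propose a substrate class only from shifts well above theirs, subject to transport measurements.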